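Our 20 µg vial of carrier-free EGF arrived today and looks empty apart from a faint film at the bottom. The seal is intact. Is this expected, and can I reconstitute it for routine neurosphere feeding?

Yes, that is expected, and you can go ahead. Twenty micrograms of protein without carrier often dries to a faint film or is invisible altogether.

Let the vial reach room temperature and spin it briefly before opening. Add 200 µL of sterile water or PBS, whichever the datasheet specifies, for 100 µg/mL. Run the liquid down the walls, leave it for 10 to 15 minutes, and mix by gentle pipetting without vortexing.

For storage, add 800 µL of sterile PBS containing 0.125% BSA, giving 1 mL at 20 µg/mL in 0.1% BSA. The albumin limits losses to plastic, and using some of this diluent to rinse the vial recovers the last of the EGF. Filter the diluent beforehand so that you do not need to filter the stock. If your cultures must be albumin free, keep the stock at 100 µg/mL instead.

Freeze 20 to 50 µL aliquots in low-binding tubes, ideally at −80 °C, although a manual defrost −20 °C freezer is generally fine for about three months. Keep a thawed aliquot at 4 °C and use it within a week.

The 20 µg/mL stock is 1,000× for the usual 20 ng/mL, so add 50 µL per 50 mL of medium, and the vial will supply a liter. Supplement only what you need that day, along with 10 to 20 ng/mL FGF2 if your protocol uses it, and feed every two to three days.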